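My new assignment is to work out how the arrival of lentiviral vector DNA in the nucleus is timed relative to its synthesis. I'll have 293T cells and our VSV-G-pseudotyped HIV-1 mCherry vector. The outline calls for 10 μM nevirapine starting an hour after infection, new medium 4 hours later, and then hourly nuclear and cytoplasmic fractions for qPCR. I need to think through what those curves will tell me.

Each nuclear copy I count will exist because a particle both made DNA and reached the nucleus. A late signal could therefore reflect slow synthesis as easily as slow import. The outline assumes that synthesis resumes with the new medium, since nevirapine binds reversibly. But after this dose and duration it stays suppressed in these cells, and no one has pinned down why. I could end up calling that delay transport time.

So I need whole-cell recovery data before I fractionate anything. I'll end the pulse with either one change or several washes, then measure late cDNA by qPCR at 0, 2 and 4 hours. Untreated dishes will show ordinary synthesis, and dishes left in drug will show the blocked baseline. I'll go by when copies first increase, as particle decay might shrink the total anyway.

I can't count on washing to work. If both groups pick up promptly, I'll keep the outline, and if only the washed group does, I'll add washes. If both lag, I'll try a shorter pulse and measure again before starting the fractions.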